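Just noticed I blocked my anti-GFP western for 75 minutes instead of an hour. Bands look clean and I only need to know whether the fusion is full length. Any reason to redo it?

No, there's no reason to redo it. An extra 15 minutes of blocking is well within the normal range and won't change where the bands run.

Just check that the main band sits near the predicted size of your protein plus about 27 kDa for GFP. A strong band around 27 kDa would suggest free GFP from cleavage, though a faint one is common. If the main band is where you expect, you have your answer.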